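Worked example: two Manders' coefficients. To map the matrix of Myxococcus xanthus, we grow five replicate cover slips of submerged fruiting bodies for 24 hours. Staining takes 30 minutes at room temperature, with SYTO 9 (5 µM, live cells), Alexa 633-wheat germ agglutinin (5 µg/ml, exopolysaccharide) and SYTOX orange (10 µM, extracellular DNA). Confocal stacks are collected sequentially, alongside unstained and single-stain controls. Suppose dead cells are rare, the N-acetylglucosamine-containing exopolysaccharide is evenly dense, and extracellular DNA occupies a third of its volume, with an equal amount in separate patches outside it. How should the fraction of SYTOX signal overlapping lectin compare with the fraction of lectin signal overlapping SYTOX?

The obvious reading comes from counting volumes. Let the exopolysaccharide occupy three units. Extracellular DNA fills one of them, and an equal amount lies outside. Half of the DNA is therefore within the polysaccharide, while only a third of the polysaccharide contains DNA. The two coefficients describe the same shared region but divide by different totals.

Manders' coefficients sum intensity, however, so this arithmetic works only if signal follows the amount of each material. If the polysaccharide were denser where it met DNA, that third of its volume would hold more than a third of the lectin signal. Here it is evenly dense, so volume and signal fractions agree. The DNA is split into equal amounts, which should give about equal total fluorescence however tightly each portion is packed.

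The stains could also report the wrong thing. SYTOX orange enters cells with damaged membranes, and many bright corpses would shift both coefficients according to where they lay. Dead cells are rare in these samples, so they should contribute little. Wheat germ agglutinin recognizes N-acetylglucosamine, which this polysaccharide contains, and the intact outer membrane keeps it away from the peptidoglycan of live cells. Bleed-through could create false overlap, but the dyes are well separated spectrally, collection is sequential, and the unstained and single-stain controls allow sensible thresholds to be set. Optical blur at patch edges may move the values a little, but should not reverse their order for patches large enough to resolve.

The simple reading holds. The fraction of SYTOX signal overlapping lectin should be about 0.50, and the fraction of lectin signal overlapping SYTOX about 0.33, making the first roughly one and a half times the second.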